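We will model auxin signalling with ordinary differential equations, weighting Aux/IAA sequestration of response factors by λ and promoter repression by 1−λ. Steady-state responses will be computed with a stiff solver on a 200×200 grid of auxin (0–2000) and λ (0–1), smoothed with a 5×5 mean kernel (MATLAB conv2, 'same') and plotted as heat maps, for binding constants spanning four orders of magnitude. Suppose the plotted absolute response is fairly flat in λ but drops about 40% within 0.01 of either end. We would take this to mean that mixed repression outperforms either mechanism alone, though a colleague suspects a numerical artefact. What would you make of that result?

Let's follow one value from the solver to the heat map. We first compute a steady state at each grid point. Could the model or solver change sharply when one repression term vanishes? With very tight binding, a small weight can matter, so a narrow boundary effect is possible. But we would expect its size and width to depend on the binding constants, and there is little reason for two different mechanisms to give the same drop at opposite ends. Convergence failure has no reason to be so symmetrical either.

Next we smooth, and here signal really is lost. With the 'same' option, conv2 treats everything outside the matrix as zero. At the outermost λ value, our 5×5 window holds 15 real values and 10 zeros, yet we still divide by 25. A flat response therefore becomes 60% of its true value. One step inward we retain 80%, and two steps inward we recover 100%.

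Our λ spacing is 1/199, or about 0.005, so those two steps span about 0.01. Zero padding thus predicts a 40% drop, confined to within 0.01 of both ends, whatever the binding constants. That matches both the size and the width of the feature, leaving essentially nothing for the biology to explain. We should also find the same dimming along the high-auxin edge, with the corners falling to 9/25, or 36%, of the unsmoothed level.

So your colleague is right, and the artefact comes from the smoothing. We should plot the raw matrix, which as deterministic output hardly needs smoothing, and compare λ = 0 and λ = 1 directly with the interior. If we want to keep the filter, we can divide its output by conv2(ones(size(R)), K, 'same'), where R is the response matrix and K the kernel. We should expect the drops to vanish, leaving a response fairly flat in λ and no evidence here that mixed repression outperforms either mechanism alone.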